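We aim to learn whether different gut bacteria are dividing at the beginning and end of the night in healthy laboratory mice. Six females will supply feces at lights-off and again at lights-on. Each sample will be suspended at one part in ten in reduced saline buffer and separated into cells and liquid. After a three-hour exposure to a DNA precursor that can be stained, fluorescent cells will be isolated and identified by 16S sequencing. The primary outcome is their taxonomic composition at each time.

Both time points will be labeled with EdU in medium made from half fecal liquid and half reduced BHI containing hemin. Used alone, the diluted liquid would probably leave both sets of samples blank, apparently because cells cannot replicate in it. Half broth should give about the signal of full broth. Since that guidance is thinly tested, we will confirm it with full-broth and clicked no-EdU tubes before sorting. Any difference between times will be reported as a difference in replication potential, without claiming that it measures division within the gut.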